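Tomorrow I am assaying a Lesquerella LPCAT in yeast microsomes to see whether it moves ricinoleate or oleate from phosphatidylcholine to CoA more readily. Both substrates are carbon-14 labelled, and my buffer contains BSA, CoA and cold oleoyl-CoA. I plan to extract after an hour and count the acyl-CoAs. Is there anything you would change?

Keep the chloroform phase and count its free fatty acids after TLC. Yeast microsomes hydrolyse ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, BSA protects only oleoyl-CoA, and cold carrier does not help. Nearly all transferred ricinoleate becomes free acid, so acyl-CoA alone can reverse your answer.

For each acyl group, add free acid dpm to acyl-CoA dpm, including the protein precipitate. Subtract the empty-vector total and divide by specific radioactivity. Also scavenge CoA with DTNB in excess over thiols in one tube. Both products should nearly vanish, whereas phospholipase release would continue.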